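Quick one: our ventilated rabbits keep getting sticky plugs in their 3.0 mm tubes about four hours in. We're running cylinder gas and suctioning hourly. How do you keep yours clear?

Dry cylinder gas is almost certainly the cause, so add humidification from the start. I'd use a heated humidifier with a neonatal heated-wire circuit, delivering about 37 °C at the tube. A neonatal heat and moisture exchanger is simpler, but keep its dead space to about 1 to 2 mL and watch the CO2.

Keep the rabbit warm and hydrated, and skip routine atropine or glycopyrrolate, which thicken secretions.

Suction only when needed, since hourly passes irritate the mucosa. Preoxygenate, then pass a 5 or 6 Fr catheter just to the tube tip, at 80 to 100 mm Hg for about five seconds.

Rising peak pressure, or falling tidal volume on pressure control, is your early warning. If 0.2 to 0.5 mL of saline and suction doesn't clear it, change the tube.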